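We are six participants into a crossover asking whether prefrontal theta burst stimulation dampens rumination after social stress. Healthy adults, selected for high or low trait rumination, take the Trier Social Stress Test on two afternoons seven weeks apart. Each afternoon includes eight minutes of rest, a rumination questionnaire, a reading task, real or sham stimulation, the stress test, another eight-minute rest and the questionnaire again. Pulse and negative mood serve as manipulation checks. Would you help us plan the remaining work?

A repeated stress test can raise pulse and negative mood while leaving almost nobody reliably above their initial rumination score. Among high ruminators, plan for roughly four in ten showing an increase initially and only a few percent on return. Around a third may finish reliably lower. These expectations rest on one laboratory's work, so check them yourself.

Most importantly, add a questionnaire immediately before the stress test. Rumination may subside during reading and stimulation, making a real rise look flat or reversed. Retain the initial rating, since it follows rest as the final one does.

Next, assess change from both baselines by afternoon and trait group. Divide each change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability, holding this divisor fixed across afternoons. Tally increases beyond 1.96, decreases beyond −1.96 and unchanged cases.

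Finally, model treatment order, prespecify a between-group comparison of first afternoons and recalculate its power. If neither baseline reveals a mean rise or above-chance increases on return, rely on that comparison. Counterbalancing cannot supply an absent response.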